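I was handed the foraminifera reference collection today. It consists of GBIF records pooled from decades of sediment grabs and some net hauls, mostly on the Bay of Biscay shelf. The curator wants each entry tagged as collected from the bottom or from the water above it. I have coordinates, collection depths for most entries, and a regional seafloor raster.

What catches my eye is the grabs. Their true depth equals the seafloor's, so even a slightly shallow pixel makes them look impossible. Simply dropping such entries might take half of those with depths, chiefly on the shelf, and make a sediment collection look mostly planktonic.

I'll therefore keep two tallies. One counts entries excluded for claiming over 500 m while plotting inside the 500 m contour. It should be tiny, and it says nothing about errors within the shelf.

The other comes from subtracting raster depth from collection depth, both positive downward. Using the stated depth accuracy as my tolerance, I'll tag differences within it as benthic and more negative ones as planktonic. Larger positive differences get a flag and no habitat tag, but they stay in the collection.

Other groups haven't consistently seen such losses, so I'll try a random batch before warning the curator. I'll also vary the tolerance and follow Ammonia, a bottom-dwelling genus. If it lands mostly among the flags, my tags are understating the seabed material.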